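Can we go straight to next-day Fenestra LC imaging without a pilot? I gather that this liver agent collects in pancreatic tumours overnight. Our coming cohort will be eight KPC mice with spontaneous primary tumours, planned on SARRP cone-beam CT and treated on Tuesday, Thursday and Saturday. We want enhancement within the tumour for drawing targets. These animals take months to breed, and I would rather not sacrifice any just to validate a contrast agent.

Yes, you can. Primary KPC tumours on SARRP cone-beam CT are exactly where this uptake is established. A validation pilot would be called for with transplants, metastases or a different lipid agent.

Give each mouse Fenestra LC intravenously on Monday, about 24 hours ahead of its Tuesday slot, taking the supplier's dose as your starting point. Protect that interval above everything else. An hour after injection, the vessels are visible while the tumour's edge is still indistinct, and you might wrongly decide that the agent had failed. Adding projections to a plain scan will not reveal the edge either.

On Tuesday, acquire the planning CT. Suitable settings are 60 kV, 0.8 mA and 1440 projections, which add about 6 cGy. Pick out the liver and spleen by their shapes and locations, since both take up the agent, and then look for a mass with blotchy enhancement.

Enclose all of that mass in your contour. Its darker areas belong in the target, and selecting only bright voxels could exclude tumour. Do not expect fibrotic, poorly perfused tissue necessarily to light up, or treat every bright spot as malignant.

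On Thursday and Saturday, inspect the scan before considering another injection. One dose can keep the tumour detectable for six days or more, with contrast strongest around the rim by day six.

Should you want biological confirmation of beam placement, stain for γH2A.X in tissue taken one hour after 4 Gy. Expect signal in the tumour and none in the spared kidney, and examine the neighbouring duodenum, which may also receive dose. That checks your targeting, and you need not wait for it to adopt the contrast method.

Go ahead with all eight mice, injecting on Monday and planning on Tuesday.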